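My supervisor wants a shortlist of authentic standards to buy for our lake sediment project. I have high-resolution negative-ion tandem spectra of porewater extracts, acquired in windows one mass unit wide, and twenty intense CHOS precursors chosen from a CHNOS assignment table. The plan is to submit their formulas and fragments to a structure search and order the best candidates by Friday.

A structure search will trust whatever formula I supply, so the whole order depends on those twenty assignments. Good peak shape and sub-ppm error cannot exclude an unresolved ion containing P, Cl or F. Its fragments would simply be discarded as unexplained, and I might buy a sulfur compound to explain signal that is largely something else.

I will therefore audit first. After recalibration on CO₂ and H₂O losses, I will subtract every measured product mass, assigned or not, from each singly charged precursor in its window. I will compare the results at ±0.2 mDa with same-polarity reference losses, deliberately including the three omitted elements.

Any target that repeatedly appears to lose elements it supposedly lacks, beyond decoy rates and across tolerances, goes on hold. It needs reassignment with those elements and an isotope check or a better-resolved scan before we spend money.

Targets with plentiful, consistent matches go into the search first. Since this audit lacks validation by spiking and cannot prove which precursor made a fragment, I will record the held targets as suspect only.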